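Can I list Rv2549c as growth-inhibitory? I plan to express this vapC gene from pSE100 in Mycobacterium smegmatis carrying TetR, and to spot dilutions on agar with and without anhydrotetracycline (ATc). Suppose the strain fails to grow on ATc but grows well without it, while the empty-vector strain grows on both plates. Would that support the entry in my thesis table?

Yes. Induction misleads in this system when it shows nothing. Rv3320c, for example, looks harmless on ATc, yet lowers M. smegmatis transformation at least a thousandfold when TetR is absent. A negative call therefore also requires comparing colony yields with empty vector in cells lacking TetR.

Your supposed result is positive, however, and a positive in either assay is enough. The uninduced plate shows that the strain can grow, and the vector control shows that the ATc dose is tolerated. Enter Rv2549c as inhibitory by ATc induction.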